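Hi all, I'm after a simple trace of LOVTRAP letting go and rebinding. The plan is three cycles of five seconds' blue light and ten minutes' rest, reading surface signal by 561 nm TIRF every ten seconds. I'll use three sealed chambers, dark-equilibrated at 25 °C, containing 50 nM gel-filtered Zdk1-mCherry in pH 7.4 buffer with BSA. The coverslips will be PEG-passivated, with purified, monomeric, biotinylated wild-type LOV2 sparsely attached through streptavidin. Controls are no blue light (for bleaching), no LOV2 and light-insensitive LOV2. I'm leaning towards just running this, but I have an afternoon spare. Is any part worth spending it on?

During dark equilibration, a tethered LOV2 molecule sits in 50 nM Zdk1-mCherry. Dark-state affinity is in the tens of nanomolar, so a substantial fraction of sites should be occupied. Sparse attachment leaves the solution pool essentially unchanged, while monomeric LOV2 and gel-filtered Zdk1 make retention through multivalent aggregates unlikely. Focusing at 561 nm does not start the experiment prematurely, because the flavin absorbs negligibly there.

When blue light arrives, the flavin forms its cysteine adduct, the Jα helix unfolds and affinity drops sharply. Five seconds is ample at ordinary activation intensities. Released Zdk1 diffuses out of the evanescent field within milliseconds, with few neighbouring sites to recapture it. Free mCherry contributes a steady background, which the chamber without LOV2 measures along with any sticking that survives PEG and BSA.

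The next frame comes within ten seconds. Wild-type LOV2 takes roughly a minute to recover at 25 °C, so most molecules are still switched and the trough should be visible. Release will look like a step, which would be inadequate for measuring an off-rate but is sufficient for showing that it happens. Rebinding then follows over many frames. Ten minutes allows several recovery time constants, so the second and third pulses should meet an essentially reset surface.

By the end, the sample has spent about half an hour under observation and received around 180 exposures. Sealing prevents evaporation, and thermal recovery of LOV2 needs no oxygen or other consumable. Some mCherry may bleach, but the control without blue light estimates that loss. The blue pulse could also alter mCherry fluorescence directly, but that would appear with light-insensitive LOV2. Poor access to the tethered protein would show up immediately as a baseline no higher than the empty surface, so a separate pilot would reveal nothing sooner than the first chamber does.

Each stage has enough time to finish, and the plausible false signals already have controls. No part needs the spare afternoon, and the experiment should be run as planned.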